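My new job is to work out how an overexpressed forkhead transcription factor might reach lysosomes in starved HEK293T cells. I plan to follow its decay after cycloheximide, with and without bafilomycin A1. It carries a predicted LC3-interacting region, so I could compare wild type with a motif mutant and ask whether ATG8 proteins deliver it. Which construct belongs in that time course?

Unchanged decay is only informative if my mutant has really lost ATG8 binding, and an LC3B blot can't tell me that. In human cells, overexpressed LMX1B with two core alanines binds LC3B weakly but holds on to four of the six paralogs. If my factor does likewise, those partners might still deliver it.

I'll therefore substitute alanines at the aromatic residue, position 0, and at +3, and separately remove −1 through +8. Both mutants and wild type go into repeated pull-downs with all six GFP-tagged paralogs and plain GFP. I'll include 5% inputs and p62 as the positive control, then scale the signals to input and bait recovery.

I shouldn't presume that losing binding will stabilize the factor. The LMX1B deletion binds the entire family poorly and still turns over normally. I'll also check abundance, localization and DNA binding, since a damaged protein could decay differently.

The time course gets whichever mutant strongly weakens every interaction seen with wild type, with a tie going to the alanines. If both fail, I'll look for another site first.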